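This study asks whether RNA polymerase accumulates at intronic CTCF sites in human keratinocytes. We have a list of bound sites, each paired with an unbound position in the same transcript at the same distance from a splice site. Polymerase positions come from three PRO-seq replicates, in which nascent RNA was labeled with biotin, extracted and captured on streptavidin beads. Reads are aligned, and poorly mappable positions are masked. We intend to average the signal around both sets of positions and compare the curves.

**Rationale.** Averaged profiles at CTCF sites can mislead when the reads come from fragmented chromatin, as in ChIP-seq. Such sites can yield extra DNA before any antibody is added, so a bump must be judged against input. Our reads come from nascent RNA, and their recovery does not depend on how readily the local chromatin shears. We will therefore compare bound and unbound positions directly, without a chromatin input library.

**Analysis.** We will count each read once, at the position of the RNA's 3′ end, and keep the strands separate. Pairs near annotated promoters or enhancers will be excluded, because initiation there produces its own peaks. We will scale each pair by its transcript's gene-body read density so that highly expressed genes do not dominate. We will then plot the mean sense-strand profiles and estimate their difference in a central window chosen beforehand, resampling genes to obtain a confidence interval.

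**Interpretation.** A local excess at bound sites in all replicates will be reported as accumulation of engaged polymerase, consistent with pausing. A flat average will not exclude pausing at a few loci.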